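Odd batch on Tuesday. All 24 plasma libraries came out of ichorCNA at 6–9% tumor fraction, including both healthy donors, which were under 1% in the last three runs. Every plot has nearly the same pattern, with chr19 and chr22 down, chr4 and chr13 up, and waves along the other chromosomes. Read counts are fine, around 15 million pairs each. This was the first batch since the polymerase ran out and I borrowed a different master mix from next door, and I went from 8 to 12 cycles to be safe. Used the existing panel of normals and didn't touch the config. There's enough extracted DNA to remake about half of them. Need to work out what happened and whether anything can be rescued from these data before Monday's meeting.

This is almost certainly GC bias from the new master mix, amplified by the extra cycles. Chr19 and chr22 are GC-rich, while chr4 and chr13 are AT-rich, and the old panel of normals doesn't capture the new bias. To confirm, plot coverage against GC for Tuesday's donors and their earlier runs.

For a rescue, apply fragment-level GC correction, such as GCparagon, then rerun against a temporary panel made from Tuesday's two donors, making sure the bin counts use the correction weights. First normalize each donor against the other and check that both go flat. Two normals make a noisy panel, so large, sharp changes may be recoverable, but low fractions will stay uncertain. Don't subtract the donors' 6–9%, because the error isn't additive.

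Order the original polymerase now and remake at 8 cycles, prioritizing one donor and the samples that matter most. Include one or two with apparent real changes to test the rescue. Resequencing or reamplifying Tuesday's libraries won't help, though any leftover pre-PCR ligation product would. For samples without DNA, try another plasma aliquot, or make about ten healthy libraries under Tuesday's conditions for a properly matched panel.

On Monday, report a batch artifact with the original values withdrawn, any rescued estimates as provisional, and the rest as indeterminate.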